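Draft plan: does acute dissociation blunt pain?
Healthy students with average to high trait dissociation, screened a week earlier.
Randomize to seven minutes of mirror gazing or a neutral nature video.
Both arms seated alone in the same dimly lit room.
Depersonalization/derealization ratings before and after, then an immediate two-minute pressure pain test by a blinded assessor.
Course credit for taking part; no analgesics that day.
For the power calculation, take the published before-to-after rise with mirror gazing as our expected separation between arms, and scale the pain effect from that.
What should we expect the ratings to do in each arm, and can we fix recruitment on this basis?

The mirror arm's ratings will probably rise, but that rise contains everything that happens during those seven minutes: looking at one's face, sitting still and alone in dim light, and answering questions about unreality for a second time. Your video arm gets all of that except the face. The published change equals your separation between arms only if the controls stay flat.

I wouldn't count on that with these participants. Low light and little stimulation can themselves encourage detachment, and you are selecting students who are at least averagely prone to it. A nature video might hold their attention and keep them grounded, but a slow one might equally let them drift. I would therefore expect some rise in both arms, probably larger with the mirror, by a margin the published figure cannot tell you.

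That uncertainty is expensive because the pain effect is scaled from it. If controls rise half as much as the mirror group, your separation halves and you need roughly four times the sample. A null pain result at the original size could then simply mean that the arms were too similarly dissociated.

The other worries are smaller. Induced dissociation fades, but an immediate two-minute test is well placed to catch it. Blinding limits the assessor's influence, same-day analgesics are excluded, and course credit applies equally to both arms. The shared room is also worth keeping, since brightening it for controls would mix lighting into the pain comparison.

So don't fix recruitment yet. Run both arms exactly as drafted in a pilot of perhaps twenty students each, and estimate the difference in post-induction ratings, adjusted for baseline. The estimate will be rough, so use a value towards the lower end of its plausible range. If that gives an affordable sample for the pain effect, fix recruitment there. If the arms rise almost together, replace the video with a more engaging, grounding task in the same room and establish separation before starting the main study.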